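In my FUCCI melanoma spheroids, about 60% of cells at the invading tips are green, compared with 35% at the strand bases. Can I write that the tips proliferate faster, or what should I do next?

Not yet. What you can write is that "a higher fraction of tip cells were in S/G2/M than at strand bases (60% versus 35%)", provided it holds across independent experiments. Faster proliferation is plausible, especially as cells nearer the spheroid body often arrest in G1. But tips would also look greener if they lingered in S or G2, for example after squeezing through tight matrix, or if cells replicated further back and drifted forward in G2. That drift isn't universal, and green pools S with G2, so it needs a separate check.

The best next step is a time-lapse, since you already have the reporter. Image every 15 minutes for 48 hours at low laser power, following about 30 to 50 cells per region in each of three experiments. Count divisions per cell-hour in each position, time the red and green phases, and note any swaps. More divisions with a shorter red phase would support your claim. A long green phase with few divisions means delay, while cells arriving already green and dividing soon after suggests sorting.

If live imaging isn't available, do a one-hour pulse of 10 µM EdU with phospho-H3 staining in parallel gels. Higher values for both at the tips would support more proliferation, while many green, EdU-negative interphase cells would suggest G2 delay or forward drift in G2. With drift, tips can divide often despite low EdU. Click copper can quench fluorescent proteins, so image FUCCI first.

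Also check your denominator with a nuclear stain, because newly divided cells are colorless and easily missed.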